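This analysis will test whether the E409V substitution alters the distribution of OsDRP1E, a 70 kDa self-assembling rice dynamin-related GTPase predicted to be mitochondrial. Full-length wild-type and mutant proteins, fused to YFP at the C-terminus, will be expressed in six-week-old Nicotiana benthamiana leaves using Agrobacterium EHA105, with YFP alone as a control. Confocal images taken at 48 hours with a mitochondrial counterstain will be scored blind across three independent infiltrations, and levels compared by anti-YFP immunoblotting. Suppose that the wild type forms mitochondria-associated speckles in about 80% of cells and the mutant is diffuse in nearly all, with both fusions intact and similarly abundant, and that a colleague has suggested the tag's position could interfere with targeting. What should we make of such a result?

My first question is what fluorescent tagging takes for granted. It works most simply for proteins whose targeting information stays exposed and whose partners are present in the host cell. A C-terminal tag is a real problem for tail-anchored proteins or those ending in a peroxisomal or ER retention signal. Dynamin-related proteins do not generally use such signals. They are recruited from the cytosol through self-assembly and contacts with lipids or partners, and plant DRP1 proteins commonly tolerate C-terminal fusions.

Could the tag still produce this result? Both proteins carry the same YFP in the same place, and the wild type forms mitochondria-associated speckles in about 80% of cells, so the tag evidently permits that association. To explain the contrast, it would have to disable only the mutant, or create speckles only with the wild type. Either would still mean that E409V changes the protein's behaviour. A tag might exaggerate a partial defect, but I see no reason to think it created this nearly complete switch.

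I also consider that a self-assembling rice protein is being overexpressed in another species, where high concentration could encourage puncta. The assembly machinery is well conserved among plants, though, and the mutant stays diffuse at similar abundance. The intact bands also argue against free YFP as the source of the diffuse signal. Expression level may influence speckle size and number, but it is a poor explanation for the difference.

I would take the result at face value: E409V disrupts the punctate, mitochondria-associated distribution of OsDRP1E in this system, and the colleague's concern does not overturn that. Impaired higher-order assembly is a plausible cause, although images cannot separate it from impaired membrane recruitment. Native gels or crosslinking could address that mechanism, and an N-terminal fusion is not needed to support the comparison.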